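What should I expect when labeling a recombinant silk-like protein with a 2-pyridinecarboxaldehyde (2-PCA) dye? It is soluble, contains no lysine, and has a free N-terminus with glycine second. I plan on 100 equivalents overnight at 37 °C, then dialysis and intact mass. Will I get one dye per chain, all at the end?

Most people would worry about lysine labeling, which your sequence excludes. But you're still assuming that forcing conditions perform just one transformation, and anything else they make may be counted as your target. A laser-based aerosol mass spectrometer can overcount soot in smoldering smoke, probably because its laser chars other material.

Here, dye attached elsewhere would exaggerate your end-labeling yield. Persistent 2-PCA adducts can form outside both the terminus and lysines, so even a single addition doesn't identify the site. The evidence is narrow, and for your material this is only a possibility to test.

Because each protein–reagent combination has its own selectivity and stability, try several 2-PCAs and a triazolecarbaldehyde on small aliquots. Measure masses before and after 24 hours of dialysis at 4 °C. If doubles survive, map the singles by tandem mass spectrometry or switch reagents. Commit to whichever retains the most correctly placed single dye after your intended storage time.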